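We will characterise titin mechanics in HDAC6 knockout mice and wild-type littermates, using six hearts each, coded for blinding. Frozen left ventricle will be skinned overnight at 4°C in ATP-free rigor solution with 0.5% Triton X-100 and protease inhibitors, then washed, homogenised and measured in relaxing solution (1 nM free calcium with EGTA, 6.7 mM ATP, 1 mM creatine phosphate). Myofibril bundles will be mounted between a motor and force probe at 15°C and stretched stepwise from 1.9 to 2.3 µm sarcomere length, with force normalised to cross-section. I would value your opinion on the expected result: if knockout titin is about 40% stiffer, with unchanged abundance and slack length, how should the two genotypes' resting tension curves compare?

Your probe reports everything that bears tension along the bundle, so the question is what carries load besides titin. In intact myocardium, collagen and microtubules contribute, and the latter matter because HDAC6 deacetylates tubulin. However, cold detergent skinning and homogenisation leave myofibril bundles with very little of either network, far too little to plausibly create or hide a 40% difference.

The more serious candidate is attached myosin, since the tissue spends the night in rigor. Residual cross-bridges would add tension and could mimic stiffer titin if they differed between genotypes. An equal background would instead dilute the effect, although it would have to match wild-type titin tension to reduce 40% to 20%. That is unlikely in your solution. Rigor bridges release rapidly on binding MgATP, 6.7 mM ATP is far above what they need, and 1 nM calcium keeps the thin filaments switched off. The modest creatine phosphate is no obstacle, because diffusion across a few micrometres easily supplies resting ATP turnover. Weakly bound bridges contribute little once the length is held steady.

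If titin were unchanged, I would therefore expect the two curves to overlap, with both near zero tension at slack length. Persistent rigor would look quite different, with very stiff bundles that resisted even the first small stretches.

With titin 40% stiffer and its abundance and slack length unchanged, the curves should start together near 1.9 µm and then diverge, with the knockout rising more steeply. Read at the same time after each step, knockout tension should be roughly 1.4 times wild-type wherever it is measurably above zero. The absolute gap will be largest at 2.3 µm, where an illustrative 10 mN/mm² in wild-type would correspond to about 14 mN/mm² in the knockout. Your preparation is well suited to showing that difference.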